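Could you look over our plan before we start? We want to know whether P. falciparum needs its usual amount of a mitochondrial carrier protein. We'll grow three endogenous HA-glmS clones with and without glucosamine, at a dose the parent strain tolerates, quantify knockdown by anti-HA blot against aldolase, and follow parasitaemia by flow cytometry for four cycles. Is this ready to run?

Most people would ask about glucosamine toxicity, but your dose is one the parent tolerates. I'm more concerned that "its usual amount" is defined by cells you have already altered. Whenever the control carries the modification, anything the modification does alone is hidden, and an assay that detects only the added part can't reveal it.

Here the untreated clones are that control, and anti-HA is blind to the parent. Inserting HA-glmS can itself change expression without glucosamine. The mechanism is unknown, and there is too little evidence to predict your locus. If your clones started 2.5-fold high, though, a 70% knockdown would leave 75% of wild type. You could see healthy growth and conclude that parasites manage on very little carrier when they had hardly lost any.

Add the parent, with and without glucosamine, before you run this. Take stage-matched samples from all four arms in at least three biological replicates, measure the carrier with a native antibody or targeted mass spectrometry, and follow growth in every arm. Divide untreated tagged by untreated parent to get the baseline, and treated tagged by untreated tagged to get the fraction remaining. Their product is the residual relative to wild type. If it is near one, you'll need stronger depletion or conditional deletion to answer your question.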